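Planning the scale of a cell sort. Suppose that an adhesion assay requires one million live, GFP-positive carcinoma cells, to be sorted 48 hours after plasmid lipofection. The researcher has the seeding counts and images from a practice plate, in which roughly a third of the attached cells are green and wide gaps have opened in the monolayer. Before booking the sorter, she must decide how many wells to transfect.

Multiplying the number seeded by the green fraction is unreliable, because images omit cells that died and detached. Much of that death can be caspase-dependent apoptosis, and preventing it may greatly reduce the number of wells required.

First, improve the yield. Pretreat triplicate wells for 20 minutes with 100 µM Q-VD-OPh, a pan-caspase inhibitor, then add the complexes and maintain the drug until sorting. Survival and the expressing fraction may both increase. The benefit is not established for every line, so include solvent-matched and untransfected wells.

Next, collect all cells, suspended and adherent, and determine the total count (N), the viable fraction (V) and the positive fraction among viable cells (P). With R as the expected fraction recovered from the sorter:

Wells required = target cell number ÷ (N × V × P × R).

Use the values from the better condition and round upward. Rescued cells may remain stressed, so give the assay's control cells identical treatment, and avoid the inhibitor if the behavior being measured involves caspases.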